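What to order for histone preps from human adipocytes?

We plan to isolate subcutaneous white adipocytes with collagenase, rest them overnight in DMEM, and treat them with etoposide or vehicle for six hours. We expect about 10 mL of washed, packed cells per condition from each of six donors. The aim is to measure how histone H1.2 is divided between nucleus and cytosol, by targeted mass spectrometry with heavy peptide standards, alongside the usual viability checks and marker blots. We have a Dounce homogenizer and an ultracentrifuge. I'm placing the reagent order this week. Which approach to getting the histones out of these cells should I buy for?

Ten millilitres sounds generous, but most of it is triglyceride. At roughly half a nanolitre per adipocyte, you have perhaps ten to twenty million cells, which should contain micrograms of H1.2. That is ample for targeted mass spectrometry, even if only a small percentage is cytosolic, so scarcity does not force you into antibody enrichment.

The chemistry of H1 matters more. It binds chromatin less tightly than the core histones do, and salt or detergent can move it into the very fraction you want to measure. Whole-cell acid extraction erases location altogether, and typical histone kits discard the cytosol. Once the compartments are separated, though, acid suits you well, since H1 stays soluble in 5% perchloric acid while most proteins precipitate. Crude collagenase brings proteases that could clip such a basic protein, but washing and an overnight rest should leave little for ordinary inhibitors to handle.

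The difficulty I would plan around is that each nucleus sits in a thin rim of cytoplasm pressed against an enormous oil droplet. If breakage is incomplete, nuclei float with the fat and get thrown away, particularly once chilling stiffens that layer. The pellet then underrepresents adipocytes and is enriched for any stromal cells that clung to them. Should etoposide alter fragility, unequal recovery could masquerade as redistribution, and clean marker blots would not reveal the loss.

Buy for detergent-free Dounce fractionation followed by perchloric acid extraction of both fractions. You need HEPES, sucrose, magnesium chloride, potassium chloride, protease inhibitors, perchloric acid, trichloroacetic acid and acetone. Homogenize before the fat stiffens, then chill, pellet the nuclei and ultracentrifuge the liquid beneath the fat for cytosol. Extract each fraction, precipitate with 20% trichloroacetic acid and wash with acetone. My one precaution is to measure DNA in the homogenate, pellet and fat layer of the first donor's pair, rehomogenizing the fat if it holds much. I think this route is very likely to give you measurable fractions.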